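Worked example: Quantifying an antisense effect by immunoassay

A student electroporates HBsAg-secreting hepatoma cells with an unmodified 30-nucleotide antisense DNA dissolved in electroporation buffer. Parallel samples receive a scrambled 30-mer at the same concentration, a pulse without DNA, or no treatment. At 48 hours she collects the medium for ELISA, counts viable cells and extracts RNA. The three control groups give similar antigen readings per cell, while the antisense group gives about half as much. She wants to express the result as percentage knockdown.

The choice of baseline depends partly on how the DNA entered the cells. When DNA of this length is complexed with branched polyethylenimine (PEI), the complex can reduce secreted HBsAg whatever its sequence, and comparison with untreated cells exaggerates knockdown. Here the DNA was introduced by an electrical pulse in buffer. There is no PEI complex, so the standard analysis applies and the existing controls are sufficient.

1. Subtract the assay blank and convert absorbances to concentrations with the standard curve. Dilute and reassay any sample above the working range, then correct for dilution.

2. Multiply each concentration by the volume of medium and divide by the viable cell count. Electroporation can kill some cells, and uneven survival would otherwise be mistaken for a change in antigen output.

3. Average the replicate wells for each condition within an experiment.

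4. Calculate percentage knockdown as 100 × (1 − T/C), where T is the antisense value and C is the scrambled value. A ratio of one half gives 50% knockdown. Because the controls agree, using the pulsed or untreated cells would give nearly the same answer.

5. Measure the target transcript by reverse transcription quantitative PCR, using DNase-treated RNA and stable reference genes. An antisense DNA that acts through RNase H should lower the transcript relative to the scrambled sample.

6. Repeat the electroporation on separate days. Calculate knockdown for each day, and report the mean and spread together with the concentration, pulse settings and collection time.

The student can describe her present result as approximately 50% knockdown of secreted HBsAg. She has no need to apply a further correction or to add a second delivery method before doing so.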